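How can a sea warm while the samples taken from it don't? I've been reading about plankton surveys from commercial vessels, where this can happen over decades. The suggested reason is that routes migrate across temperature gradients larger than the warming. One proposed check uses only locations visited throughout.

What I take from it is that a comparison can be bent by any change in where its numbers come from.

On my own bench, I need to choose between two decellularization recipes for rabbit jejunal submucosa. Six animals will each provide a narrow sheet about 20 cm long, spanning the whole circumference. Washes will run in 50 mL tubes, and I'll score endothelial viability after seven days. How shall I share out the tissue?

Sharing it out decides which places speak for each recipe, and any mismatch will look like a recipe effect. Two long strips would be my two shipping routes.

Porcine jejunum has smooth and wrinkled zones that such strips can separate. Smooth gives about 40 points more viability, enough to promote the wrong detergent, while DNA, collagen and histology raise no alarm. In rabbit I can only suspect this.

Unlike the surveyors, I get to choose my coverage. I'll photograph the sheets, cut across the gut, and randomize full-width pieces between recipes. From each I'll sample any visible zones separately, or both sides if there are none. I'll check for a zone effect under each recipe, then judge the recipes within the same zone of the same rabbit.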